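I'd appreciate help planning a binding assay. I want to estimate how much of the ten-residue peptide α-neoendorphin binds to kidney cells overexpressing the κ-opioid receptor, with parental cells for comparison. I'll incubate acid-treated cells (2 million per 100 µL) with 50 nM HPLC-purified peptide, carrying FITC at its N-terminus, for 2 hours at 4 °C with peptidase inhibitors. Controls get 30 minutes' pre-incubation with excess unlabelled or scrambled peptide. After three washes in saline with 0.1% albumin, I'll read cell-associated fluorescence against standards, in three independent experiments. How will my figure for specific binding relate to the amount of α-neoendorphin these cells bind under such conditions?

The position of your label is the important detail. α-Neoendorphin begins with Tyr-Gly-Gly-Phe, the sequence that opioid peptides insert deep into the receptor's binding pocket. The free, protonated amino group of that first tyrosine pairs with a conserved aspartate and is central to high-affinity binding.

A fluorescein on a short peptide can be tolerated if it sits on a part that faces the solvent. Here, FITC converts the essential amine into an uncharged thiourea and adds roughly 390 Da at the end that must fit into the pocket. A spacer would not restore that amine either. I would expect affinity to drop by orders of magnitude. The native peptide, with roughly nanomolar affinity, should occupy much of the accessible receptor at 50 nM, whereas your probe will probably occupy very little, and weakly bound probe will be lost in the three washes.

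Your figure for specific binding will therefore greatly underestimate α-neoendorphin binding, and may be indistinguishable from zero. Overexpressing and parental cells will probably look similar, with little displacement by either unlabelled or scrambled peptide. Those controls tell you whether the probe binds specifically, but cannot recover binding that the label has abolished. HPLC purity and fluorescence standards cannot correct for it either.

Have the peptide made with a free Tyr1 and the dye at the C-terminal end, on the side chain of Lys10 or an added cysteine. Use site-specific synthesis, since labelling in solution can hit the N-terminus and both lysines. Compare the conjugate with native peptide in competition against an established κ radioligand, then run a saturation curve, defining nonspecific binding with excess naloxone or nor-binaltorphimine. If the affinities are similar and the probe stays bound through washing, its specific binding will be a reasonable estimate of the amount you want.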